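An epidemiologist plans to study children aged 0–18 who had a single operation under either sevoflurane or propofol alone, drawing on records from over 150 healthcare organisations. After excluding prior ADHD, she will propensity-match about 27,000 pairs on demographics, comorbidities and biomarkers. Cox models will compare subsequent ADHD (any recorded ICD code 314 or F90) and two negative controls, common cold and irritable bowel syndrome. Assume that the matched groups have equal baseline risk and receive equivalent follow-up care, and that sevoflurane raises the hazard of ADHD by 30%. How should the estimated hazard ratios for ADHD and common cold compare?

The obvious expectation is a hazard ratio of about 1.3 for ADHD, comparing sevoflurane with propofol, and about 1.0 for common cold. The groups share baseline risk and follow-up care, and the choice of anaesthetic should have no lasting effect on colds.

What might undo this is the loose outcome definition, since a single ADHD code can be provisional or wrong. To create an association, however, false codes would have to be more frequent after one anaesthetic. With comparable children receiving equivalent care, there is no reason for that. Errors shared by both groups instead pull the ratio towards 1.

The size of that pull is modest. As a rough illustration, suppose there are 100 true cases after propofol for every 130 after sevoflurane. Adding 20 false cases to each gives 150/120, or 1.25. Even adding 50 gives 180/150, or 1.20. False codes would have to dominate the diagnoses to hide the effect. If a few per cent of the children are diagnosed, 27,000 pairs will supply many hundreds of events per group, giving a 95% confidence interval of roughly 10% either side of the estimate.

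The obvious reading therefore holds. The ADHD hazard ratio should be clearly raised, near 1.3 or a little below, while the common cold ratio, like that for irritable bowel syndrome, should lie close to 1.0.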